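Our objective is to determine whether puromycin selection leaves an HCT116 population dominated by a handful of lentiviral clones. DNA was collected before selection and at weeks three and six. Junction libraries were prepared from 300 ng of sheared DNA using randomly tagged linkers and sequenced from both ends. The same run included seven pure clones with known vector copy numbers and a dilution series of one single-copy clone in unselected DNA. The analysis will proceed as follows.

First, we will establish that our mapping recovers every known clone. Each control with k integrations must produce k major sites at about 1/k apiece. This matters because a 95% BLAT identity filter can discard virtually all reads from a site whose flank departs from the reference, however abundant that site is. Most clones are unaffected and the evidence rests on one cell line, so we will examine each control individually.

Mapping will use BWA-MEM with no overall identity threshold. We will retain pairs with three perfectly matched genomic bases at the junction, 60 or more aligned bases and, within repeats, high mapping quality. Ambiguous hits will stay out of the fractions, and positions within seven bases will be combined.

Abundance will equal a site's distinct linker tags over the sum for all sites. Read and shear-length fractions will appear alongside, although lengths saturate in dominant clones and remain too low after correction. The settings giving the smallest mean squared error on the controls and dilutions will be applied unchanged to all three samples.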